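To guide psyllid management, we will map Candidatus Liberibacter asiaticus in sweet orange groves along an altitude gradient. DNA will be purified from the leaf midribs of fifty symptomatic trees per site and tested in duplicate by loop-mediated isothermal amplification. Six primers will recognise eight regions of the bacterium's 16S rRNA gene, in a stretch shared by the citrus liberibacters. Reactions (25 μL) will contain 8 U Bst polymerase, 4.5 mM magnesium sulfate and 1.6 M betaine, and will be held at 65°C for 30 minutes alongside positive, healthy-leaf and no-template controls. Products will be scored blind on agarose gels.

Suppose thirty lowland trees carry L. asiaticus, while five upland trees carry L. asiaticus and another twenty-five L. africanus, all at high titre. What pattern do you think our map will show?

The obvious expectation is that L. asiaticus will fall from 60% of sampled lowland trees to 10% of upland trees. That requires the assay to ignore L. africanus, however, and these primers target sequence the two species share. At high titre both will amplify and give indistinguishable ladders, while every control behaves normally.

This matters for management because L. africanus is spread mainly by the cool-climate psyllid Trioza erytreae, and L. asiaticus by Diaphorina citri. Retest the positive extracts with species-discriminating PCR, for example at rplA/rplJ.

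As designed, the map will show about thirty of fifty trees positive at both altitudes, overstating upland L. asiaticus sixfold and hiding the real gradient.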